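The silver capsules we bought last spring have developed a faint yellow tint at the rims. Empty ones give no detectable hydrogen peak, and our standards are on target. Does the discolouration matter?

No, with undetectable blanks and standards on target, you can keep using them. The tint is almost certainly a very thin layer of silver sulfide tarnish from traces of sulfur gases in the air, and it adds no hydrogen. There's no need to clean them.

To slow it down, keep the stock tightly closed somewhere dry, away from rubber bands, latex gloves and cardboard, ideally with an anti-tarnish strip in the outer container. Carry on including a couple of empties in each run, and replace the capsules only if a blank appears or they start splitting when folded.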